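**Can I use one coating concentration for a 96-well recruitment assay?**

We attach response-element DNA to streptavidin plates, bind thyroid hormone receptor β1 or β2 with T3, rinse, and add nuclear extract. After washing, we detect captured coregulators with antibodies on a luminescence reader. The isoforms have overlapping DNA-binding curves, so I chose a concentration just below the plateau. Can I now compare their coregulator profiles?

**Best answer:** Your concentration came from curves that measure only DNA binding. On wells, as on beads, more receptor may capture less coactivator, even short of saturation and after rinsing. Overlapping binding curves can also hide severalfold differences in the best dose.

Dilute each isoform twofold across a row, include receptor-free wells, and complete every step, including extract. Detect a known common partner such as SRC-1. Profile each isoform at its own lowest concentration giving near-peak, blank-subtracted luminescence. The downturn is sparsely documented, and this plate will show whether you have one.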